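Anyone studying RNA splicing would assume that a published neutral insert is neutral. You put it in your reporter and measure other sequences against it. But it can contain an overlooked motif that suppresses a splice site, and then real suppressors look inactive.

Gene editors trust their control clones in much the same way. Yet clones taken through Cas9 selection can, for unknown reasons, make far less target protein than the parental cells, possibly disguising what a knockout changes. In both cases, the control has already travelled towards the result being sought.

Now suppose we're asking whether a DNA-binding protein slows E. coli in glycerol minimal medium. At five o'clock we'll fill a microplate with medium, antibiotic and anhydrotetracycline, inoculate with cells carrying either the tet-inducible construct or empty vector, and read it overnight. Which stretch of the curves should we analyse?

Our sole yardstick is again a manipulated sample, and if that has shifted, every stretch could mislead. The empty vector is our neutral insert or control clone. Should it lag, we'd underestimate the protein.

In LB, anhydrotetracycline from the start can slow empty-vector cells, though not plasmid-free ones. Nobody knows why. You needn't replace the control, however, because induction at OD600 0.5 avoids the slowing and still shows arrest. In minimal medium, that's something to check. Induce the empty vector at cuvette-equivalent densities of 0.1, 0.25 and 0.5, beside solvent wells. Take the earliest that leaves growth unchanged, and analyse doublings over a preselected interval from there.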